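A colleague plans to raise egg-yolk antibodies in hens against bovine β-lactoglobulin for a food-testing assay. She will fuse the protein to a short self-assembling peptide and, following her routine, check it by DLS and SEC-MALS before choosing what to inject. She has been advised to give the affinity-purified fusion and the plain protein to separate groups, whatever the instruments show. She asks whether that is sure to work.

Without that comparison, she risks discarding a good immunogen for lack of visible particles. A β-annulus fusion of one viral receptor-binding domain appears mostly monomeric by both techniques, yet elicits substantially more antibody in mice.

So yes, the advice prevents rejection on size alone, and a well-run comparison can reveal a useful benefit. It does not promise that a milk protein will gain anything in hens. It also takes more birds and has never been tested against other ways of selecting candidates.

She should follow it, provided the fusion is pure, soluble and correctly folded. She should note its size and leave the preparation whole, without isolating the monomer fraction. Starting from about six hens per group, she should match protein boundaries, tags, purification, endotoxin, dose and adjuvant, then compare titers after priming and boosting.

If both groups respond poorly, saturate or vary widely, she should adjust and repeat. If a worthwhile gain is excluded, she should use the plain protein. If the fusion clearly leads, she should confirm with another batch and adopt it, retesting whenever purification changes.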